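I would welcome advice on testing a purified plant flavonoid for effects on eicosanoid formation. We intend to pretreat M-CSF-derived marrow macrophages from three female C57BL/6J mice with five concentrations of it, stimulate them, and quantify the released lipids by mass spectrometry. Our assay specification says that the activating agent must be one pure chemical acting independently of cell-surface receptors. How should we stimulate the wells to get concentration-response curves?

Most people would reach for calcium ionophore A23187, at 2.5 µM for 15 minutes, and here they would be right.

That habit costs signal when the aim is to catalogue everything such macrophages can make through cyclooxygenase and lipoxygenases. Three hours in 1% filtered Staphylococcus aureus culture supernatant produces considerably more overall. Not every laboratory finds that order, so a cataloguing project should confirm it in its own cultures. Your specification settles the matter before yield comes into it. Spent broth contains many substances, some of which engage surface receptors, whereas the ionophore is a single compound that raises intracellular calcium without them.

Give each mouse's cells the full flavonoid series, keeping the solvent concentration constant. Include unstimulated wells and wells with ionophore but no flavonoid. Stimulate in calcium-containing buffer and quench the supernatants in cold methanol with deuterated standards. Express each product as a percentage of that animal's ionophore-only value, and measure viability so that toxicity is not mistaken for inhibition. Build your curves on the 15-minute A23187 challenge.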